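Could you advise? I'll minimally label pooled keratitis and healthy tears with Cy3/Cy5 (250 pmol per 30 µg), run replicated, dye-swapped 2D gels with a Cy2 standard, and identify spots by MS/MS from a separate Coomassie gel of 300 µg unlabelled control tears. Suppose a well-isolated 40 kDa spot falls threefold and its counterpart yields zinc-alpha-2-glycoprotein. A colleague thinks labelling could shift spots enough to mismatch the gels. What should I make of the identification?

Your colleague's concern depends on how far the dye moves a protein compared with the distance to neighbouring spots. Minimal DIGE dyes carry a positive charge that replaces the one lost from lysine, so the isoelectric point barely changes. At your ordinary labelling ratio, most fluorescent molecules carry one dye, adding about 0.5 kDa. That can matter for small proteins or crowded regions, but at 40 kDa it is roughly 1%, usually within the spot's own width. You will also cut the Coomassie spot directly, so the offset cannot make you miss the protein.

The heavier preparative load could broaden spots and bring in a neighbour. That is unlikely for a well-isolated spot, and you can check it from the surrounding pattern and whether one protein dominates the peptide evidence. Zinc-alpha-2-glycoprotein is also an established tear protein that runs near 40 kDa when glycosylated.

I would accept the identification. Labelling shifts are too small to make a mismatch likely, and your dye swap covers dye bias in the ratio. Report that this zinc-alpha-2-glycoprotein spot is threefold lower, relative to total protein, in the keratitis pool.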